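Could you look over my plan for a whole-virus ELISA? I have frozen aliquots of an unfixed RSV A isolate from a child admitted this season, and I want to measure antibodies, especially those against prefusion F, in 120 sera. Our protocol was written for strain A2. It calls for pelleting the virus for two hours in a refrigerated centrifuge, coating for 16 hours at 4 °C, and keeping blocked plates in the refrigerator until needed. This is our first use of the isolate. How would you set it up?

The most important change is to coat briefly at a controlled 20 °C and use the plates at once. Many clinical isolates are less stable at 4 °C than at 20 °C, so success with A2 may not transfer. In a sensitive isolate, a day of refrigeration can remove much of the prefusion signal while total F stays unchanged. Your plates would look well coated but would probably underestimate the antibodies you care about.

1. Start by coating in PBS for one to two hours at 20 °C. Keep all holds short, because prefusion F declines at this temperature too. Do not refrigerate the blocked plates.

2. Before using the sera, run a pilot at 4 °C and 20 °C, sampling at baseline and at 12, 16 and 24 hours. Count the chilled spin as cold exposure. Loss can appear late, so a good result at 12 hours cannot justify 16.

3. For each condition, probe at least three wells with prefusion-specific AM22 and three matching wells with palivizumab, which binds both conformations. Subtract background to obtain P and T, respectively.

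4. Calculate P/(P + T) and divide it by its baseline value. This gives relative retention rather than the true fraction of prefusion molecules.

5. Choose the condition with the best retention and adequate total signal. Refrigeration is acceptable if the pilot supports it. If you need an overnight coat at 20 °C, seal the plate and keep the time as short as practical. If neither overnight condition stays near baseline, coat on the assay day.

6. Include both antibodies on every serum plate.

7. If infectivity matters, titrate it separately. Noninfectious virus can retain substantial prefusion signal, and rewarming does not restore infectivity.

The conformational evidence is limited and concerns virus in suspension, so purified or plate-bound particles may differ. The buffer and coating time are untested starting points, which you should check in the same pilot.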